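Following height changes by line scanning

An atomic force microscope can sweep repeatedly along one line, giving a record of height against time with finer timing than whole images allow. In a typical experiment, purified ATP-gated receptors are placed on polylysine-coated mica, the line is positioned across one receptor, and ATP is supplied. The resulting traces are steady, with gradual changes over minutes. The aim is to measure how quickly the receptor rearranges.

The usual practice is to anchor the receptor firmly so that it stays under the line, but that anchoring can slow the very motion being timed. Polylysine may hinder subunits or bind ATP, stretching seconds into minutes. Faster scanning cannot correct this.

Use the weakest attachment that permits measurement. Soak freshly cleaved mica in 1 M KCl and 10 mM Tris-HCl, pH 8.0, for 30 minutes at room temperature, rinse into imaging buffer, and adsorb the protein without a coating. Add 200 µM caged ATP, take a baseline, and deliver a calibrated flash during acquisition.

A receptor wandering off the line can mimic a height change. If this happens, widen the scan to small frames, starting at two per second. Recenter the particles and average about ten at each delay after the flash. Use a supported bilayer if they detach.

Include UV-only and washout controls. Support for this approach is limited to P2X4 imaging and its mechanism is unsettled, so compare surfaces at identical pH and with identical ATP delivery.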